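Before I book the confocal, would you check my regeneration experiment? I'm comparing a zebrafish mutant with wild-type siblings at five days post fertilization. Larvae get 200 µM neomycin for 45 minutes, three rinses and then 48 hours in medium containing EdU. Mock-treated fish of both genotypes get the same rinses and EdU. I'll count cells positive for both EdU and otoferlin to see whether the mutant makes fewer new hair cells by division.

Your exposure lasts only 45 minutes, so EdU will be present well before proliferation peaks, roughly 12 to 21 hours after injury. Starting the label at washout becomes risky with prolonged damage, such as a day of gentamicin, when precursors can finish replicating their DNA while still in the drug. Your treatment leaves no time for that.

Go ahead as written. Image the same neuromasts in every fish, average the double-positive counts per larva, confirm that neomycin raises labeling in wild types, and then compare that increase between genotypes.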